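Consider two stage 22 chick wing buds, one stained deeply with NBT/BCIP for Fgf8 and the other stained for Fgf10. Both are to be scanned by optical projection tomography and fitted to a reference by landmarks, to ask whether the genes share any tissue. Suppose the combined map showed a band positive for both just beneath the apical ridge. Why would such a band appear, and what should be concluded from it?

Begin with what a doubly positive voxel means. Each scan supplies a signal and, through autofluorescence, an anatomical outline. Landmarks on that outline determine where the signal goes in the reference. Overlap therefore means only that signals from two embryos were assigned the same position.

Next, the ridge touches the mesenchyme, so any inward error in its boundary creates overlap with a domain directly below. Dark Fgf8 stain does map inward like this, although the transcript stays in the ridge.

The cause is unsettled. Dark stain can block autofluorescence, which may remove ridge landmarks. Alternatively, the signal may already be too wide, or the warp too coarse.

Two requirements follow. The first is a tighter map, which fluorescent tyramide provides. Fix without glutaraldehyde, apply peroxidase-linked anti-DIG, and develop with an Alexa Fluor 568 tyramide kit in volumes increased for whole embryos. The second is evidence independent of warping, which still cannot reliably separate touching layers. Hybridise stage-matched sections for both genes, and reject the band as coexpression if they occupy different layers.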